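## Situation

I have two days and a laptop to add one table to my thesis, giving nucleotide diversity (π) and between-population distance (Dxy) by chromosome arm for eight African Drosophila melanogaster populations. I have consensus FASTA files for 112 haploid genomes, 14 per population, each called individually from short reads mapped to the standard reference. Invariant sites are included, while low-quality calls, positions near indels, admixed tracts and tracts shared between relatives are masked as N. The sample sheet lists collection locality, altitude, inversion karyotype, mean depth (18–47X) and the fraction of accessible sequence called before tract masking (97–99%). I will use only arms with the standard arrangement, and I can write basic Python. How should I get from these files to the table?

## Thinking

The arithmetic is simple. For each pair of genomes, distance is the number of differences divided by the number of sites called in both. Averaging within populations gives π, and averaging between them gives Dxy. The question is whether the surviving sites are comparable.

Invariant sites are present, so the denominator is sound. Inversions, admixture and relatedness are already handled, although the exclusions will leave unequal sample sizes. Those mainly affect precision.

Mapping and quality masking do something less neutral. Reads resembling the reference align more easily, so at low depth a nonreference base is more likely to become N or be miscalled as reference. Shallow genomes could therefore look too similar to the reference and to each other. Calling 97–99% of sites appears to rule this out, but diversity in these flies is known to be somewhat below 1%. If just one in twenty of the extra 2% of missing sites carried a difference, distance would fall by 0.001, more than a tenth of the signal. That could reorder populations if they differ in depth. This is a credible risk, though its size here is unknown.

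The first morning should go to loading one arm at a time as NumPy byte arrays, processing it in chunks, and saving difference and shared-site counts for all standard-arrangement pairs, with the reference included as an extra sequence. Each genome's distance to the reference can then be plotted against depth within populations, using regions free of long masked tracts so that ancestry and regional diversity do not imitate a trend.

A flat relationship supports using all eligible genomes. If distance rises with depth, the saved counts should be averaged again using only genomes on the plateau, or within a depth band shared across populations if no plateau appears. This needs no remapping.

The table should then report pairwise π and Dxy by arm, using the depth-restricted set if the trend exists, with sample sizes shown and π left blank wherever fewer than two genomes remain. Two days should comfortably suffice.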